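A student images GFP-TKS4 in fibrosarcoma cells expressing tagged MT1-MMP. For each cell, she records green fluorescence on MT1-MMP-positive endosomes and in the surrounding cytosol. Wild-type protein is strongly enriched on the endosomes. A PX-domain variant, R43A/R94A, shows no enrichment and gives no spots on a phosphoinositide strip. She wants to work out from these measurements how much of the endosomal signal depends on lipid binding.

Endosomal fluorescence counts bound molecules regardless of what holds them there, and one PX domain can support both lipid binding and protein association.

Define excess enrichment, after background subtraction, as E = (endosomal intensity / cytosolic intensity) − 1. Write it as E(L, P), where L and P are 1 when lipid binding and partner association are intact, and 0 when they are lost. The fraction that depends on lipid is

F = 1 − E(0, 1) / E(1, 1).

A mutant lacking both activities supplies E(0, 0). Inserting that value gives F near 1 whatever the true lipid contribution. A blank strip cannot expose the error, since it says nothing about P.

TKS5 makes this concrete. R42A loses detectable lipid binding but retains MT1-MMP association and most recruitment, so F is small. R93A retains most lipid binding but loses association and recruitment. Combining them makes lipid look indispensable. TKS4 R43 and R94 mutants follow the same localisation pattern, but their binding needs checking.

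The procedure follows from the formula.

1. Establish L and P separately. Test R43A and R94A for lipid binding and co-immunoprecipitation with candidate partners, including the marker MT1-MMP, using full-length protein and isolated domain. Only a lipid-defective mutant that retains association belongs in the numerator.
2. Measure E in segmented endosomes at matched TKS4 and MT1-MMP expression, since abundance also changes E.
3. Remove L independently. Image wild type through 15 minutes of VPS34 inhibition with 6 µM SAR405. Pools dependent on lipids other than PI3P should persist.
4. Remove P independently. Delete the MT1-MMP cytosolic tail in cells without endogenous MT1-MMP, which would otherwise compensate.

Agreement supports a role for both inputs, though their fractions need not sum to one. F is approximate because strips can miss weak bilayer binding, and it may be larger at endogenous MT1-MMP levels. With only the double mutant, F remains undetermined.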